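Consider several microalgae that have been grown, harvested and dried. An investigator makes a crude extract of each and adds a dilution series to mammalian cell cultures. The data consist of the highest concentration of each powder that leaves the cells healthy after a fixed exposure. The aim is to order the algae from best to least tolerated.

The usual approach is to homogenise powder directly, which wrongly attributes to the alga any damage from medium dried onto it.

Suppose a gram of powder carries r grams of residue, which cells tolerate up to concentration T. At powder concentration C, they receive rC. If the biomass alone permits a powder concentration A, and the two act independently, the observed limit is roughly min(A, T/r). Whenever T/r is smaller, the assay measures residue. Because residue varies between powders, no common multiplier recovers A.

We must therefore reduce r while the algae are whole and can still be separated from solutes. Wash twice in isotonic medium at 10% w/v, pelleting as gently as possible. Restore the volume, homogenise at 4°C and clear at 200 × g for 10 minutes. Titrate beside unwashed extract, using C (% w/v) = 100 × starting grams ÷ homogenate millilitres ÷ dilution factor.

This model is simplified, and the removable material may include algal compounds as well as salts. Test the washes for toxicity, continuing until the last is harmless, and compare protein and pigment across fractions to detect depletion.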